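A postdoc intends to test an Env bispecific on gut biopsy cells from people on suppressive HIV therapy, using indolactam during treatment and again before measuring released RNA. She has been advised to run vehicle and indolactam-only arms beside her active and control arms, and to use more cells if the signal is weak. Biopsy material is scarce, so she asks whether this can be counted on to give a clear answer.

Without those arms, she would miss any baseline drop. Indolactam pretreatment causes one in some donors' blood cells, and gut cells might follow suit. The extra arms test for that drop but restore no signal. Adding cells is sensible, though it will not necessarily uncover an effect. She should run all four arms per donor and judge whether the control could reveal her expected reduction. If it is too faint or variable, she should call a null inconclusive. Otherwise, she should accept active versus control as this regimen's added bispecific effect on inducible RNA.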